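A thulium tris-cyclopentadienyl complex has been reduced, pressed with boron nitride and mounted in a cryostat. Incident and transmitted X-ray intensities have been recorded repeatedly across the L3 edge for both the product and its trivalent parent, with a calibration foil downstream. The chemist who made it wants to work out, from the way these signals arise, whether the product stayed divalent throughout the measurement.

The usual approach reads oxidation state from the main peak's energy, and its flaw is that some reductions hardly move that peak. Whether this is one of them follows from the origin of the signal.

1. Transmission obeys I = I₀exp(−μx), where x is thickness. Thus ln(I₀/I) is proportional to the absorption coefficient μ.
2. At the L3 edge, a 2p electron is promoted into empty 5d states. This produces the strong peak called the white line, whose energy depends on how the other electrons screen the core.
3. An added electron in a compact 4f orbital lowers that energy by 7–8 eV. One in a diffuse 5d orbital typically lowers it by only 0.2–1 eV.
4. Peak position is therefore weak evidence for 4fⁿ5d¹ ions, such as Tb(II) in this ligand family. They are checked by the disappearance of the parent's second-derivative minimum 2–3 eV below the white line.
5. The metal here is thulium, which goes from 4f¹² to 4f¹³5d⁰. The large shift applies, and the usual reading is sound. Tm(II) retains the rising-edge shoulder, so that feature is no test of its integrity.
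6. Absorption is additive. With a trivalent fraction f, the normalized spectrum is μ = (1 − f)μ(II) + fμ(III). Because the two white lines are well separated, contamination produces a distinct higher-energy peak.

The procedure follows directly. Calculate ln(I₀/I), align the energies using the foil, subtract the pre-edge background and scale each edge step to one. Locate the white-line maxima, where dμ/dE = 0. If the product's dominant peak is 7–8 eV below the parent's, assign it as predominantly Tm(II). Finally, inspect the parent's peak energy in successive product scans. A constant extra peak points to Tm(III) present from the first scan, while a growing one shows oxidation during measurement.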